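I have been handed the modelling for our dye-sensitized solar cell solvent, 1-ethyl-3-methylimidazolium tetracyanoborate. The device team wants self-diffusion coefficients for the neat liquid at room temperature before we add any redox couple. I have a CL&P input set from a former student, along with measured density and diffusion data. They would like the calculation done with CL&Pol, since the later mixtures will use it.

My first job is to derive atomic dipole moment corrected Hirshfeld (ADCH) charges for the anion. Reusing ordinary CHELPG values is tempting, but in polarizable phosphonium tetracyanoborates they can draw the anions into clusters and cut diffusion by a factor of about four to seven. Good behaviour in the student's nonpolarizable runs would not rule that out. Perhaps the outer potential says too little about the buried boron and carbons, and induced dipoles magnify the error, though that remains a guess.

My cation is an imidazolium, and the evidence reaches only two phosphonium liquids at 298 K. I will therefore build ADCH and CHELPG versions that differ in nothing else.

For ADCH, I will optimize the anion, load its wavefunction into Multiwfn and take the corrected charges from the population analysis. After averaging the carbons and the nitrogens, I need q_B + 4q_C + 4q_N = −1, with no charge scaling. The values go into the topology first and the Drudes afterwards, so each core–Drude pair totals its assigned charge.

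In both versions I will reduce Lennard-Jones well depths only between cation and anion, then open the pair file to see that this really happened. Reducing the like-ion terms as well could leave the density low and diffusion ten to twenty times too high.

Before any long run, I will overlay each anion–anion radial distribution function on the nonpolarizable curve and look for extra close contacts. I will also compare density and both diffusion coefficients with our measurements. Clustering and sluggishness in just one version would implicate its charges, while an expanded, overly mobile liquid would send me back to the scaling. The device team gets results from whichever version passes all these checks.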